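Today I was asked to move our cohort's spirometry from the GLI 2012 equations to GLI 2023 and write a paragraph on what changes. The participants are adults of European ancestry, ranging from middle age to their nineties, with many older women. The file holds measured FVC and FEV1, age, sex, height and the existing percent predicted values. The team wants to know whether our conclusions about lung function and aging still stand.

My first thought is that pooling lowers the European denominator and lifts every score. But that requires the new curve to stay between the old ones, and nothing forces a refitted model to do so. GLI 2023 used the same weight at all ages for each ancestry group within a sex. Europeans, whose predicted lungs are largest, remain dominant at both ends of the age range, so a change in who was sampled can become part of the age curve.

I therefore need to start with the crossovers. I will evaluate both equations over our ages and heights for each sex. At average height, the new FVC prediction should overtake the European one near 78 in women and 91 in men, and earlier in tall people. FEV1 should be less affected.

Next I will multiply each existing percent predicted by old prediction / new prediction and summarize by sex and age band. Our middle-aged participants should gain while those beyond the crossover lose. A single mean would hide this, and could even fall if very old women are numerous enough.

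Then I will compare slopes using 100 × [P(age) − P(age + 1)] / P(age), where P is predicted volume. If the 2012 groups disagree with each other, I have a bug, since they share a curve. GLI 2023 should decline more slowly from about 52, which could make unchanged lung health look like a worsening z score.

After that I will rerun our models with GLI 2012 Other, which needs no ancestry assignment but keeps the earlier trajectory. GLI 2023 is the recommended reference, so wherever conclusions differ I will give both.

If I can obtain the reference sample counts, I will divide each group's weight × count by the total of those products in each age band. Shares that trend with age would warn of confounding, though they would not prove it. My paragraph must also say that comparing equations cannot establish which is clinically right, particularly with so few very old reference subjects.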